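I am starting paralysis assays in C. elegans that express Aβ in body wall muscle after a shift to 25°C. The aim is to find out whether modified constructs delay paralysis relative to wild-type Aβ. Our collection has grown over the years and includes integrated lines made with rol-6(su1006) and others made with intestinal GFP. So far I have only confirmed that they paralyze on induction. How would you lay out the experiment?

Sort the lines by marker first. Despite their abnormal gait, Rollers paralyze later than intestinal GFP worms with the same construct. A single GFP control could therefore make Rollers look protected, while a single Roller control could hide protection in GFP lines.

Pair every line with a wild-type Aβ reference sharing its marker and temperature-sensitive smg-1 background. Induce them together, score every two hours, and subtract the reference's time to 50% paralysis from the test line's within each run. The Roller delay has been seen in only a few strains, so pilot both markers, watching GFP lines from 12 hours.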